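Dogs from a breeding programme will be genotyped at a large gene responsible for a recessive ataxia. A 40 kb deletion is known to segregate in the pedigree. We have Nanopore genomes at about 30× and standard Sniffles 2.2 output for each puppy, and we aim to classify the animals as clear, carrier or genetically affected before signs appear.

A puppy with one deletion call will remain unclassified until depth is reviewed, because default filtering can discard a larger deletion on its other allele. We will plot copy number, calculated as 2 × binned depth / diploid baseline, across the gene and several flanking megabases. To recover deletions, we will rerun with `--long-del-coverage 1.5`, requiring depth and junction support. Large gains will be scored from the plots, as tuning and realignment may never produce a call. The approach rests on limited human data, so we will first check it on dogs with known variants.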